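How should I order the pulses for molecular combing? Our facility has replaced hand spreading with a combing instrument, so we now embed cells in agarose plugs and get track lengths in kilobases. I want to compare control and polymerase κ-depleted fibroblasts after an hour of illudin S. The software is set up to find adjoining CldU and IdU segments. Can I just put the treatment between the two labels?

Pulse CldU before treatment, then leave about three hours in drug-free, label-free medium between washout and an equally long IdU pulse. Slowing develops for hours, probably because illudin S needs activation, so immediate labeling can hide the defect however evenly you stretch the DNA.

Catching that slowing is worth losing adjoining segments. Turn off pairing and divide median IdU length by median CldU length per sample. Identically timed vehicle controls should give roughly one.

Three hours is provisional, so pilot zero, one and three, choosing the shortest that clearly distinguishes depleted from control cells.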